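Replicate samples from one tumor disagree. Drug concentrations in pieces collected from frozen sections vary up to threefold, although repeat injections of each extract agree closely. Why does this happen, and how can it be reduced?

The likeliest explanation is that the drug really is unevenly distributed. Threefold differences are common within tumors because perfusion, necrosis and stromal content vary over short distances. Agreement between injections clears the instrument, but leaves sampling and extraction untested.

The next suspect is the amount of tissue collected, since lost pieces, folds and uneven thickness all distort concentrations. Discard the first sections after a pause, record the dissected area and inspect every cap. Extraction can also vary, so add internal standard with the solvent and standardize sonication. Finally, staining and washing leach drug, so collect from unstained sections, guided by an adjacent H&E.

To separate these, extract about five aliquots of one tumor homogenate, alongside the same region cut from five consecutive sections. Scatter among the homogenates beyond roughly 15% CV points to extraction. If only the serial pieces disagree, suspect collection. If both sets agree, your original differences are probably biological.

For an average tumor concentration, pool pieces sampled systematically across several depths, or homogenize a larger portion. If distribution matters, sample viable rim, core and necrosis separately, with at least three replicates each, and report the spread. Microdissection may lose more drug from one tissue type than another without affecting the internal standard, so before ranking regions, check each against a matching homogenate from the same tumor where possible. Mass spectrometry imaging is a good alternative when histology doesn't explain the pattern. Photograph each region before cutting, so that you can trace an outlier to a vessel or necrotic patch.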